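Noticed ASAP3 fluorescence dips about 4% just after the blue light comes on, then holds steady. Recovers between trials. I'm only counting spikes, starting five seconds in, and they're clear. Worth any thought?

No, not for counting spikes. A small, quick drop that levels off and recovers in the dark is most likely reversible photoswitching, which is common in GFP-based sensors. Blue light pushes a fraction of the molecules into a dim state, and they relax back between trials. Permanent bleaching wouldn't recover like that.

By five seconds you're on a steady baseline and the spikes are clear, so carry on as you are. Just take your baseline fluorescence and noise estimate from the plateau, and trim off the onset before filtering, so it can't affect your detection threshold.

It would only need attention if you later wanted to measure slow, subthreshold changes near the start of a trial, because ASAP3 dims on depolarization and the dip could pass for one. In that case, turn the light on a few seconds early and keep it on throughout the trial.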